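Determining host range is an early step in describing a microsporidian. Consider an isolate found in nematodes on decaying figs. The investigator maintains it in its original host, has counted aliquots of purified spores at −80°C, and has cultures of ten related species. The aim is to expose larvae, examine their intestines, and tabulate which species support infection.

Infection counts arise when swallowed spores fire, enter intestinal cells, and multiply. In a permissive host this happens so readily that a weakened preparation may suffice. In a marginal host it barely happens at all, and storage at −80°C can eliminate it. A survey using frozen aliquots can thus miss hosts even though every positive control works.

For this reason, a species should be scored as negative only after exposure to newly purified, never-frozen spores. Time the larvae for harvest day, then purify, filter, count, and plate without delay. Dose all species equally, with two or more strains each, and include a higher dose and permissive and spore-free controls. Examine worms after about 72 hours at 23°C, and negatives again at 120 hours. Each replicate round requires another purification. Zero infections among n worms sets a 95% upper limit near 3/n for that inoculum.

The storage effect rests on little evidence, and its speed is unknown. Investigators can measure it by assaying one preparation fresh and stored, at identical doses, in the least susceptible strain it infects.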